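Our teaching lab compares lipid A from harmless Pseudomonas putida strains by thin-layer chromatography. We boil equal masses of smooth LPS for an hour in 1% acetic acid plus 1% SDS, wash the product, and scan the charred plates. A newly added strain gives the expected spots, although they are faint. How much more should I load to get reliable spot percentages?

Your spots come from molecules that the acid managed to free, while intact LPS is lost in the workup or stays near the origin. Faintness could therefore mean partial release, and loading more would preserve any bias. Conditions adequate for its neighbors can fall about fourfold short in acid, SDS and duration for one strain. Evidence on how common this is remains slim, but you can test yours directly.

Run equivalent amounts of boiled and unboiled LPS by SDS-PAGE, adding a tenth-strength unboiled lane and a dependable strain. After silver staining, the boiled sample's ladder should be weaker than the tenth-strength one, indicating about 90% release or more. If so, simply load more.

If it is stronger, double the acid and SDS, and double them again if required. At each level, withdraw aliquots hourly through four hours at 100°C. Choose the mildest condition that erases the ladder, for that strain only.

Then boil an independent preparation in 1 M acetic acid for 1.5 to 4 hours and compare spot patterns. Spot your dependable strain after both ordinary and stronger treatment, too, since degradation creates extra spots.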